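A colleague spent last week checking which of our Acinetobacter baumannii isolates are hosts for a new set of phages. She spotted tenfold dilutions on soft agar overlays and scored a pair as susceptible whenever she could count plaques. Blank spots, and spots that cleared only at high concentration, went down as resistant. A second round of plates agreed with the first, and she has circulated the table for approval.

The positive calls can stand, but the resistant calls are premature. In this species, a phage can multiply in broth on a strain where it gives only clearing, or no mark at all. Her second round of plates shares that blind spot, and growth curves could miss the replication too.

She should test each of those pairs in triplicate, adding about 10^4 PFU/ml to an overnight culture diluted 1:100 in 6 ml LB. The cultures shake at 37°C for three days, with daily 1:100 transfers. Samples taken before each transfer and at the end are filtered and, crucially, titred on another strain where that phage forms countable plaques. She also needs a known host, phage alone and bacteria alone as controls.

Two transfers dilute the input to about 1 PFU/ml, so titres that stay detectable and well above carryover show replication, provided the controls are clean. Late or single-tube positives need repeating from the original stock. If the phage vanishes but thrives on the known host, she can write "no infection detected" beside the plate result.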